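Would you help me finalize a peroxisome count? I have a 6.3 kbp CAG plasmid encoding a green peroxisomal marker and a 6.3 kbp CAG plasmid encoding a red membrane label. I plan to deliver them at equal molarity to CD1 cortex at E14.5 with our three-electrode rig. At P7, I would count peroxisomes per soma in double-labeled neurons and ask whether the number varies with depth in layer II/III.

Your design is fine. Co-electroporation distorts this kind of sample when the plasmids differ in length. In mouse cortex, the longer one labels superficial neurons and the shorter one labels deeper cells as well, so double-labeled cells underrepresent the lower part of the labeled band. Both of yours are 6.3 kbp, so neither has a size advantage in moving through tissue, entering cells or being expressed.

Follow the usual routine. Keep the DNA on ice, look at it uncut on a gel, and mix the plasmids at 2 μg/μL each, which is equimolar for this pair. Inject the lateral ventricle at E14.5. With the negative electrodes on either side and the positive above the target, apply six 50 ms pulses at 35 V, spaced 1 s apart.

Collect the brains at P7. Outline each double-labeled soma in the red channel, count its green puncta and measure its distance from the pia, comparing depths within each brain. Go ahead with the two plasmids you have.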